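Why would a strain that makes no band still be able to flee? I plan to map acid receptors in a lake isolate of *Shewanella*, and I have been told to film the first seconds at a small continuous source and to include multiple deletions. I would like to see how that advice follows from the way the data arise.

Start with what each observation contains. Escape requires cells to detect a gradient and turn. A band requires them also to accumulate and be there minutes later. Failure of the second therefore does not imply failure of the first, and in *Helicobacter pylori* a bandless knockout does flee within seconds. The likely cause is that a bolus overruns the buffer and acidifies the whole chamber, although slower adaptation, gradient shape or another receptor signal could be responsible. Measuring early at a tiny sustained source isolates escape under any of these explanations.

Next, if either of two receptors suffices, deleting one leaves escape intact. This also occurs in *H. pylori*. Allow for both effects in your isolate, without assuming the same receptors.

The quantity to measure is then R(t) = N(t)/N₀, where N(t) counts swimming tracks per six-frame block and N₀ is the pre-insertion mean. Film at 30 frames per second, from 5 seconds before inserting a needle leaking 100 mM HCl until 30 seconds after.

Run single and combined deletions beside wild type, and assign escape to the smallest set whose loss keeps R near 1 while wild-type R falls.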